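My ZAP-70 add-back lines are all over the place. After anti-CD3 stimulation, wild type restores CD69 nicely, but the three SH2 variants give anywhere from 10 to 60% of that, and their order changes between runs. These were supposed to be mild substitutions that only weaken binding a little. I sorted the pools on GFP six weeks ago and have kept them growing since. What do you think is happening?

My best bet is that the pools have drifted in ZAP-70 expression. Six weeks allows silencing and outgrowth, and weakened binders are especially sensitive to dose. Variable stimulation or surface CD3 could add to the scatter.

- Stain for CD69 and compare lines within the same narrow GFP gate, reanalysing old files if possible. A stable ranking implicates expression.
- Check intracellular ZAP-70 and surface CD3 before stimulation, since GFP can mislead. If they differ, thaw early stocks or re-sort for matched GFP and CD3, then use within two to three weeks.
- If they match, titrate anti-CD3 from 0.1 to 10 µg/ml, with PMA as a bypass control.

Consistently low responses could be real, because the tandem SH2 domains bind cooperatively and modest affinity losses can cost considerable signalling.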